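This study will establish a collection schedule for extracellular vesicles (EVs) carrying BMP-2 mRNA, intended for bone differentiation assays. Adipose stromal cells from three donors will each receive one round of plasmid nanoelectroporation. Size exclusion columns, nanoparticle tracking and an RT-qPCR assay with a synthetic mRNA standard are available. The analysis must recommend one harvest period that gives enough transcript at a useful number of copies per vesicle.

The conventional comparison of 24- and 48-hour harvests would miss the period that matters. Vesicle mRNA may reach its maximum around 8 hours, as early as cellular mRNA and roughly 4 hours before particle output, then decline steeply despite continued expression and secretion.

**Sampling.** We will therefore recover and replace all medium at 4-hour intervals from poration through 32 hours. Untreated and buffer-porated cultures will run alongside, since pulsing alone stimulates release.

**Primary analysis.** Each small EV fraction will provide a particle total, N, and a DNase-treated transcript total, M. We will plot M, N and M/N separately for every donor, then calculate ΣM and ΣM/ΣN from time zero to each possible endpoint.

**Decision rule.** Collection will end when subsequent intervals contribute substantial particles but little transcript. The provisional window is 0–16 hours, with 8- and 12-hour endpoints assessed for richer loading. Because the expected timings derive from one cell type and device, our measurements will override them.

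**Verification.** Early signals must pass controls lacking reverse transcriptase. The selected pool must contain full-length mRNA and produce BMP-2 in recipient cells.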